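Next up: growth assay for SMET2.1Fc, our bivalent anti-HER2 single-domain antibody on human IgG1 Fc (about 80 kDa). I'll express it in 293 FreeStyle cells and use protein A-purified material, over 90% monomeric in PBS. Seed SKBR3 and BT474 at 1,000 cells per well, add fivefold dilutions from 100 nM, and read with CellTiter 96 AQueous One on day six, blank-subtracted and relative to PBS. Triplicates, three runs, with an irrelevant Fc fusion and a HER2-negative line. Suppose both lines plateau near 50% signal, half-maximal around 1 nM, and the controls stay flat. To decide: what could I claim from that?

The obvious reading is that SMET2.1Fc causes potent, partial, HER2-dependent growth inhibition in both lines.

Could the non-monomeric fraction be responsible? At 80 kDa, 1 nM is 80 ng/mL, so aggregates would be below 8 ng/mL at the midpoint and below 0.8 µg/mL at the top dose. Nonspecific toxicity from so little protein is implausible. It should also worsen with dose and affect the HER2-negative line, whereas the response plateaus and that line stays flat. The inactive Fc fusion argues against an effect of the Fc or the purification.

Aggregates clustering HER2 would escape those controls, but they would have to produce the half-maximal effect at under 0.1 nM in monomer equivalents, while competing for the same epitope with at least ninefold more monomer that is itself bivalent. That is a strained explanation when a midpoint near 1 nM and a partial plateau are just what ordinary saturable binding by a bivalent anti-HER2 antibody can give. This purity is adequate for the assay.

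The straightforward reading holds. I could claim that SMET2.1Fc selectively inhibits growth of HER2-overexpressing SKBR3 and BT474 cells in vitro, reducing the day-six viable-cell signal by a maximum of about 50%, with an EC50 of about 1 nM. That EC50 corresponds to roughly 75% of the PBS signal. I'll report the fitted plateau and EC50 for each line, with their spread across the three runs.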